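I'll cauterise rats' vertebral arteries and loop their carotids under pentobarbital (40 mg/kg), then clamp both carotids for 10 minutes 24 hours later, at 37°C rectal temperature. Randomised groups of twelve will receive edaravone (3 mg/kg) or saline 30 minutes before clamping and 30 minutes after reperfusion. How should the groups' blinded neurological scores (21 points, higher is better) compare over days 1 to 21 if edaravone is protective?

After vertebral cautery, the rat's brain remains supplied through the carotids. Pentobarbital could itself protect neurons, but it would have to persist at near-anaesthetic levels, and little remains after 24 hours. Any anaesthetic given for clamping should be matched between groups.

Once the clamps close, forebrain neurons lose their ATP and depolarise within a few minutes. The head can cool despite a rectal temperature of 37°C, and a fall of a few degrees would lessen injury. This should affect both groups similarly and is readily limited by monitoring temporalis temperature and warming the head. Reperfusion then brings a burst of radicals. Edaravone is cleared fairly quickly, but the two doses bracket this period and should cover the early oxidative injury.

Over the next day, the rat is sluggish and poorly coordinated. Vulnerable hippocampal CA1 neurons die mainly over days two to four, while most sensorimotor circuits recover. Scores may therefore approach the ceiling despite lasting hippocampal loss. This is likely to compress late differences, although it need not hide an early benefit.

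If edaravone is protective, both groups should score lowest at about day 1, with treated rats scoring higher and recovering sooner. The gap should be clearest during the first week, perhaps a few points as a rough estimate, and then narrow as saline controls improve, possibly disappearing by days 14 to 21. The comparison should use the whole time course, with deaths reported by group. Late convergence would not refute protection, whose persistence is better judged from CA1 neuron counts or a spatial memory test.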